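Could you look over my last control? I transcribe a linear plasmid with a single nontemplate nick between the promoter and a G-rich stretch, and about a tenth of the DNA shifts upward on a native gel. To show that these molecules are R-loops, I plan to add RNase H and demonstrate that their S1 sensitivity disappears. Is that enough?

Be ready for cleavage to increase. The nick lets the displaced strand peel away and pair with itself, so digesting the RNA can leave bare template for S1 to sever. Add both enzymes together, using an S1 dose that barely touches nicked, untranscribed DNA. Look for a discrete fragment ending at the nick and a smear from the downstream side, both weak in single-enzyme, unnicked and untranscribed controls. That pattern supports R-loops. Poorly folding strands may still reanneal, so judge hybrid removal independently, by loss of the S9.6 antibody supershift.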